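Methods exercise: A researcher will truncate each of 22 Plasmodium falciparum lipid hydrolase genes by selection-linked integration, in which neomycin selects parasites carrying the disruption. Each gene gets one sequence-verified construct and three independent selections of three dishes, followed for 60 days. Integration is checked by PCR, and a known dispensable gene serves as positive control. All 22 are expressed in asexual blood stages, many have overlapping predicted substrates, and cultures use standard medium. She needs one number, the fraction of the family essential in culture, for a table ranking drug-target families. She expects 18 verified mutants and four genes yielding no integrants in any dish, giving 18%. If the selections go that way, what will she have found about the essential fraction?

I have two kinds of result to interpret, starting with the 18 mutants. Provided the truncations remove the catalytic machinery and PCR shows loss of the intact locus, these genes are individually dispensable in standard medium. Overlapping substrates could hide jointly essential activities, and the medium could supply lipids that are scarcer in a host. Both matter for drug discovery, but neither changes the number she has defined, which concerns single genes in culture.

That leaves the four failures, which make up her entire numerator. Could they be bad luck? Three independent selections of three dishes make that unlikely for a construct that integrates at a normal rate. Sixty days allows moderately slow growers to emerge, and the positive control shows that the drugs and procedure work.

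But all nine dishes for a gene share one construct and one locus, so any problem with either repeats nine times. Sequence verification says the plasmid is right without showing that it recombines. An early truncation restricts the homology region, which can make integration inefficient. Also, in selection-linked integration the resistance marker is expressed from the target gene's own promoter. A gene can be expressed in blood stages yet too weakly, or too briefly in the cycle, to protect an integrant from the drug. The positive control has its own promoter and homology region, so it tests neither problem.

Would such failures be common enough to matter? I don't know the rate, but just 10% would produce about two empty results among 22 dispensable genes. If two of her four are technical, 18% becomes 9%, which could easily reorder a ranking. Essentiality and technical failure both predict dishes without integrants, and more of the same selections would not separate them.

She needs positive evidence that losing each gene stops growth. Conditional deletion would provide it, using an independently driven marker so that recovering the line does not depend on the native promoter.

So she will have found that 18 genes are dispensable and four are unresolved, giving an essential fraction anywhere from 0 to about 18%. I would enter that range in the table and reduce it to one number only after conditional deletion of those four.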